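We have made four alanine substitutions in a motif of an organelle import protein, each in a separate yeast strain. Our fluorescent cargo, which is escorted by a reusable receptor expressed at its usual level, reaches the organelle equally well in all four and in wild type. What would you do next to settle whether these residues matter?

Retest all four mutants with less receptor, because a normal supply may cover for molecules that become stranded after delivery. Try roughly a tenth of the usual amount, raising it if wild-type import suffers, and confirm by blotting that the strains match. Compare organelle-to-cytosol signal at both doses alongside a receptor-independent cargo. A selective drop in a mutant shows that its residue matters when receptor is scarce. Also check whether receptor accumulates in organelle pellets at ordinary expression, which would suggest trapping. Your present images leave a role for every residue open.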